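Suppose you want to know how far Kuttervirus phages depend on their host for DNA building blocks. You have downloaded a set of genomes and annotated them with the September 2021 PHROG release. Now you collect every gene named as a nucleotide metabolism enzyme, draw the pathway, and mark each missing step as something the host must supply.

Your diagram could credit the host with phosphorylating deoxynucleosides when the phage probably encodes that step. The candidate, phrog_800, is filed under "terminase small subunit", and a superb E-value cannot vouch for that name. Notice that these genomes already have a terminase pair far away. Notice, too, that this gene's neighbors make nucleotides and its protein matches deoxynucleoside kinase structures. So before declaring a gap, look for duplicated roles, read their neighborhoods and search named proteins against structures. When all three agree, override the label. Draw this kinase in, marked putative.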